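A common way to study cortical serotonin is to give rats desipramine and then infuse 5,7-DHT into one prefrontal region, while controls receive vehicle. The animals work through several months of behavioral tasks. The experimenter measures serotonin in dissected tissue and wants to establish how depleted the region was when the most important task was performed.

Local infusion destroys axons but largely spares their cell bodies, so serotonin returns, probably through regrowth. The measured deficit therefore equals initial loss minus recovery. Orbitofrontal loss of roughly four-fifths at three weeks can vanish by about three months, whereas medial prefrontal cortex recovers partly. Group size for 80% power at two-sided 0.05 is approximately 16 × (SD/deficit)² + 1, which grows without limit as the deficit disappears. Hence, expect normal late orbitofrontal values, and apply the formula to separate lesioned and sham groups collected as the key task begins. Schedule that task early, and pilot the timing, which is only loosely established.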